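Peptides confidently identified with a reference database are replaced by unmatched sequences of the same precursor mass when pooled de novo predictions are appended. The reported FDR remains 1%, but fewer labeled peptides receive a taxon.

Most likely, near-miss de novo sequences are outcompeting correct reference peptides. They were fitted to these spectra, so a variant with swapped residues can score slightly higher, then map to no taxon. The FDR misses this because ordinary decoys don't have that advantage. Deleting those hits afterward won't restore the correct ones, so filter the predictions strictly and search again.

To check, compare old and new assignments for about 50 changed spectra, treating I and L as identical:

- Swaps or equal-mass substitutions (N for GG, Q for GA) without distinguishing fragments indicate near misses. Keep the reference assignment.
- D for N or E for Q suggests deamidation if the mass is unchanged. Allow it as a variable modification, and check for a mispicked monoisotopic peak, especially in labeled runs.
- A different sequence with clearly better fragment coverage may be a real strain variant. Keep it if the distinguishing ions recur across replicates.

I'd search the reference alone at 1% FDR, lock those assignments, and search only the remaining spectra against the de novo entries. Build those from unlabeled controls, keep predictions of at least nine residues (for Casanovo, start at scores above 0.99), and drop near duplicates of reference peptides. Estimate their FDR separately, though it will still be optimistic.

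The best cutoff depends on your software and spectra, and a stricter one can gain correct peptides by removing competitors. Repeat the search at several and keep the one giving the most replicated labeled peptides from plausible taxa.

Then rerun the isotope analysis. You should recover at least the original number of labeled peptides with a taxon. If the second pass adds few more, use the reference alone for taxonomy.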